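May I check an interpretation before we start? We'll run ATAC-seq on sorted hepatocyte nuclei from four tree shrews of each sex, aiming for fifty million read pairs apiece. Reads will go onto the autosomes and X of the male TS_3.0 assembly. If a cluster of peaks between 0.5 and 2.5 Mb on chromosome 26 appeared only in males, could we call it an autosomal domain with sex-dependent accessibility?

Differing cell mixtures would ordinarily be the concern, but sorting largely removes that. What remains is that your signal depends on how much DNA is there as well as how open it is, and you're taking the amount on trust from a map with one chromosome unaccounted for. Sequence from that chromosome can be misjoined to others, making its carriers look unusually active at those sites.

Your interval is within the first 3.1 Mb of chromosome 26, where genomic coverage is itself male-only. You would probably be presenting ordinary Y chromatin as an autosomal switch.

Even with no Y listed, megabases of it can sit in an autosome or the X. Assign linkage using whole-genome reads, since ATAC depth can't separate closed from absent. Use about three animals per sex, normalise to autosomal depth, and keep empty sites when plotting local ratios. Treat female depth under about 30% of male depth as candidate Y, confirm by male-specific PCR, and exclude those blocks. True Y can fail that test, so reserve your autosomal claim for regions with about equal DNA depth in both sexes.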